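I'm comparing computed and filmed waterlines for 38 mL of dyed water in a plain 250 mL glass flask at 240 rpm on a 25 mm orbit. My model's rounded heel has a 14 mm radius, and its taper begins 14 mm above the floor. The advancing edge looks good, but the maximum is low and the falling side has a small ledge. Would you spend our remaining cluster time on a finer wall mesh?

Your taper begins exactly one heel radius up, where the arc is still vertical, so the wall turns abruptly there. That tiny corner can produce a false ledge and heights a centimetre or more too low. Resolving the water film or altering wetting should gain little.

Spend the time on a tangent wall. Measure the taper angle α from vertical and the greatest inner radius R. With r = 14 mm, end the arc after 90° + α, at height r(1 + sin α) and radius R − r(1 − cos α). Keep everything else fixed and overlay both runs, since the exact improvement is hard to predict.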